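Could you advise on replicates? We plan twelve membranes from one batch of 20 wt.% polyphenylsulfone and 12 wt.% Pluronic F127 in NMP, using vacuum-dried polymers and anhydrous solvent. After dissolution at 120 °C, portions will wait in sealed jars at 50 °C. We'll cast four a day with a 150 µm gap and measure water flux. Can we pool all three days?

Moisture uptake is the usual concern, but dry ingredients in sealed jars take care of that. Look instead at your use of warm storage to keep a mixture uniform. Where heat drives components apart, such storage gives them time to collect into droplets and layers, so successive samples need not match.

Your jars will be separating as they wait. Each pour could have a different composition, and you would mistake the resulting scatter for casting variability.

At 20 wt.% polyphenylsulfone, 10–15 wt.% F127 gives two phases from 20 °C to roughly 200 °C, so no oven setting will help. Complete dissolution and degassing, cool, and gently remix any layers before dividing the batch. Chill each day's sealed jar to about −16 °C, trying overnight first, and allow a few hours for it to reach 20–25 °C unaided. Once it is transparent and free of lumps, cast promptly on unheated glass.

That clarity lasts only because demixing resumes slowly, and no shelf life is known. Follow turbidity in a spare aliquot, fit all four castings within its clear period, and check for a day effect before pooling.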